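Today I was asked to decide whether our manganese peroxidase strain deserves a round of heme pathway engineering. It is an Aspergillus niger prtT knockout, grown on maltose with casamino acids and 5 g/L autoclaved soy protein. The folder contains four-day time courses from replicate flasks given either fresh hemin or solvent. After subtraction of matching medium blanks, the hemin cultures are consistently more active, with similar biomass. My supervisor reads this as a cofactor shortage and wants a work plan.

When would I distrust that reading? I would if it rested on hemoglobin beating serum albumin. Albumin captures little of the benefit that protein can give, while 5 g/L soy or 7.5 g/L skim milk can rival hemoglobin without supplying heme, even in a prtT knockout.

But our base medium already contains soy at that dose, on both sides of the comparison. The only difference is hemin, which brings no protein with it. An improvement on top of soy is just the evidence that justifies working on heme supply. I agree with my supervisor and will plan the usual way.

First, I'll titrate fresh hemin in our present medium, keeping the solvent volume constant. The best response gives me a practical benchmark.

Second, I'll choose a few heme biosynthesis genes to overexpress individually. I don't know which step restricts supply, so I shouldn't stake everything on one.

Third, I'll verify several independent transformants per construct and make an empty-vector control. I'll confirm that each retains the peroxidase cassette.

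Fourth, I'll grow them beside the parent, with and without hemin, at 25 °C, initial pH 4.5 and 200 rpm. Soy stays in every flask, since deleting prtT does not remove the benefit of protein.

Fifth, I'll measure activity on each of four days, subtract the appropriate blanks and record biomass. A useful construct should raise activity without hemin and narrow the gap between its hemin and solvent cultures, while still growing well.

Finally, I'll retest the best candidate from fresh spores. If none improves on the parent, we can keep feeding hemin.

Responses to hemin aren't uniform from lab to lab, so I won't assume ours will carry over to another host or medium. Anyone transferring the process should check that response again.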